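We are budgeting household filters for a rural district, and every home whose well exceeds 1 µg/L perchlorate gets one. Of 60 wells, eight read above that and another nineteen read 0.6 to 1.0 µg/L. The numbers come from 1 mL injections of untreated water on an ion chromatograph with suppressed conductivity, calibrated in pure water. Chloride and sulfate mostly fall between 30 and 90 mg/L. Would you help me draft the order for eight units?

Budget provisionally for 27. At this injection size, ordinary well-water salts distort the perchlorate peak, and results around 1 µg/L can fall 30–50% short. The deficit widens with greater volume and lower concentration, so those nineteen wells are probable exceedances. Because labs disagree about the effect, have yours add 1 µg/L to perchlorate-free waters spanning your salt levels and inject 1 mL. Recovery is their response divided by an equal pure-water standard's. Divide every well's reading by the appropriate recovery, recount all 60, and confirm marginal wells by mass spectrometry before ordering.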